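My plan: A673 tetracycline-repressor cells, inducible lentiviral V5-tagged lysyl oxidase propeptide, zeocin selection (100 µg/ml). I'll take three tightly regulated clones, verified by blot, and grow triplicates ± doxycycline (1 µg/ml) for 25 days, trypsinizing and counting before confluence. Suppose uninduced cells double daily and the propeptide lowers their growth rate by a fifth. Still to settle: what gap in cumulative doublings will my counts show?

Let's put the arithmetic up first. Uninduced cells make 25 doublings in 25 days, and at 0.8 doublings daily the induced cells make 20.

What else differs between our arms? Clone background and zeocin history are shared, but doxycycline is not, and it can slow growth by inhibiting mitochondrial translation. Each extra 1% of slowing adds about 0.2 doublings. At 1 µg/ml we would roughly expect anything from zero to a few percent, well short of the propeptide's 20%. Empty-vector cells with and without doxycycline would measure that contribution.

Do passage losses cancel? They do if we split both arms equally often with similar recovery. If the faster arm needs two extra passages, each losing 10%, we understate the gap by about 0.3 doublings, which is again small. Counting before confluence keeps crowding from holding that arm back.

So we should see a gap of about five cumulative doublings, 25 versus 20, or roughly 32-fold in split-corrected cell number. We sum log2(harvested/seeded) across passages within each clone and refresh doxycycline every two to three days. A day's induction lag would only trim the gap to about 4.8.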